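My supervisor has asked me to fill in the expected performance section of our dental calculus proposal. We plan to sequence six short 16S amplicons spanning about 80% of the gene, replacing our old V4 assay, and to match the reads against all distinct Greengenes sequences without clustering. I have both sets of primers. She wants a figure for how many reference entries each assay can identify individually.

I nearly wrote "most", but coverage cannot justify that. Greengenes is packed with near-identical sequences, and one neighbour differing only outside our reads spoils an entry's uniqueness. My provisional figures will be about two in five for the panel and one in five for V4, even with perfect reads. The panel should make ambiguous groups much smaller while leaving most entries in one. Our primers may behave differently, so I will run both assays in silico on the whole database, group entries with identical sequenced bases, and quote the fraction that amplify and stand alone.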